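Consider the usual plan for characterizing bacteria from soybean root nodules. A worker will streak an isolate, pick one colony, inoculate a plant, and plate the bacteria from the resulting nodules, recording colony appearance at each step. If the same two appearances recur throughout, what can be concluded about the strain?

A quick verdict of dimorphism risks counting two organisms as one. It assumes one founding cell per colony and one strain per nodule, yet two distinct bacteria can pass through both steps together.

1. One variable strain and two co-travelling organisms both predict recurring types. Recurrence cannot distinguish them.
2. Their predictions diverge once cells are separated. Therefore vortex a colony at maximum speed for five minutes in buffered sodium deoxycholate. Practical success supports this treatment without showing that detergent is necessary, so include plain-buffer and ordinary-streak controls.
3. Killing one organism would also give uniform plates. Therefore use a dilute concentration that both survive.
4. Overlooking a slow grower would mislead in the same way. Therefore incubate dilution plates for at least a week.
5. Separated organisms should breed true and differ genetically. Therefore replate several colonies per type and compare BOX-PCR fingerprints.

Continued splitting leaves purity undecided, since dispersal can fail. Dimorphism requires genetically matching forms from one microscopically verified cell. When stable lines instead show clear, reproducible genetic differences, report a mixture and characterize each member.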